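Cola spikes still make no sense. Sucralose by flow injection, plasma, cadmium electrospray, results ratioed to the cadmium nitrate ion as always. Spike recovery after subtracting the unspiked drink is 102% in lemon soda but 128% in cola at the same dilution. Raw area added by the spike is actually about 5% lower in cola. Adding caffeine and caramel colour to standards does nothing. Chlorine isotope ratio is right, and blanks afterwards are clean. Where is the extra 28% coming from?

Almost certainly from your denominator. Cola contains phosphoric acid, whereas lemon soda normally uses citric. Phosphorus acids emerging from the plasma consume the cadmium nitrate ion, inflating the ratio. The chlorine signal falls much less, probably because cadmium favours chloride and the resulting cadmium phosphate ion still ionizes HCl. A 26% drop in the nitrate ion would explain it, since 0.95 divided by 0.74 is 1.28, and subtracting the unspiked drink cannot remove a multiplicative error.

To check, overlay the raw cadmium nitrate traces and look for a dip during cola injections. Then add phosphoric acid to a standard, matching roughly 0.5 g/L in the undiluted drink, which should reproduce the effect.

Your existing runs may be recoverable using raw areas with bracketing standards, or by ratioing to the reagent baseline just before each injection. Expect about 95% recovery. For future runs, remove phosphate with a short C18 separation, or use standard additions if you keep flow injection.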